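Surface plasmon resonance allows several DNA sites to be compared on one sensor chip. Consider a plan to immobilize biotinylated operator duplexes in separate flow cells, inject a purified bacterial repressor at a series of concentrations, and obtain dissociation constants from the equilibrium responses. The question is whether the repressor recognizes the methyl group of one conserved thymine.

Most people would first substitute uracil and read unchanged affinity as indifference to the methyl. That reading fails at one position in the phage 933W operator in vitro. Uracil scarcely affects repressor affinity there but transforms the bound footprint, while methylating cytosine at that position improves binding some fivefold or more. How widely this applies is not established.

DNase I digestion of free and bound duplexes is a practical way to look for such an altered complex. If uracil changes little on your chip, compare C:G with 5-methyl-C:G in neighboring flow cells, and take clearly tighter binding with the methyl as support for recognition.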